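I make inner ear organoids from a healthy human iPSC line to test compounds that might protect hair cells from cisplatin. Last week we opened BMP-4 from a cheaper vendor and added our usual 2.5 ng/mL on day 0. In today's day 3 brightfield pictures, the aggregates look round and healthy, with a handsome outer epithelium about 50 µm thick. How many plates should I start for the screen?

A layer that thick typically forms when aggregates get too little BMP-4 activity, so recalibrate before scaling up. Switching preparations can reportedly shift the required dose as much as sixteenfold. Run 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL. On day 3, measure the epithelium at three spots on about ten aggregates per dose, and keep the dose averaging closest to 36 µm, give or take about 6. More BMP-4 thins it. Labs have had mixed results with this target, so verify it by staining for otic vesicles around day 21.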